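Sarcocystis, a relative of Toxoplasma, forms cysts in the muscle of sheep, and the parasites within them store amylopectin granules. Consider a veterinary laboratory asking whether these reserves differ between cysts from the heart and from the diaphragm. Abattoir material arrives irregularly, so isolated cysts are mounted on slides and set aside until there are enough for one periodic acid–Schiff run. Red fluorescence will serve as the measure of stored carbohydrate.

The choice of preservative should begin with the solubility of the target. Histologists protect glycogen with alcohol because water can extract it. Amylopectin behaves like starch and stays in its granules, so that precaution has little to offer. It can also carry a cost. In Toxoplasma cysts, methanol fixation with storage at −20 °C mutes the fluorescence. Relative patterns persist, but fixed intensity thresholds understate the reserves.

The sensible starting procedure is therefore aqueous. Cover the mounted cysts with 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, transfer them to the buffer alone, and refrigerate at 4 °C until staining. Heart and diaphragm specimens must receive identical handling, and intensities obtained with different fixatives must never be combined.

The evidence behind this advice is qualitative, and its extension to Sarcocystis is an inference. To check it, divide one isolate between the two treatments, stain the slides together, and photograph them at equal exposure. Compare short and long periods in buffer as well, since the permissible delay is unknown.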